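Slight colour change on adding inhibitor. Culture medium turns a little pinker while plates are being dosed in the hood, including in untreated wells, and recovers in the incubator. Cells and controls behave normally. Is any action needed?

No action is needed. Bicarbonate-buffered medium loses CO2 in the hood, so the pH rises slightly and the phenol red turns pinker, then recovers in the incubator. Since untreated wells do the same, the inhibitor isn't responsible.

Carry on as usual. Preparing dilutions beforehand and taking out one plate at a time keeps the shift small and similar across treatments. If you ever need long sessions outside the incubator, 10 to 25 mM HEPES in all wells will help hold the pH.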